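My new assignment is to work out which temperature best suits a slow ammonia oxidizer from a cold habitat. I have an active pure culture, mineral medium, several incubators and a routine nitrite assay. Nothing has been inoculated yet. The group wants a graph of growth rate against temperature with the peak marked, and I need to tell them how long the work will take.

I should ask for a year or more, and mark as the peak only the fastest temperature whose rate lasts through at least three passages. The coldest bottles alone could use up that year. Picking the first-round winner would be quicker, but it might be somewhere the organism gradually fails. One confirming subculture won't settle it, since the rate can go on falling afterward.

I'll begin with triplicates in 1 mM ammonium, spaced 2–3 °C apart near and above the stock temperature, plus some colder sets. I'll inoculate at 20% from a culture at 600–700 µM nitrite and measure what carries over. Using that same transfer rule, I'll continue the leader, both flanking temperatures and a control under stock conditions.

For every round I need the exponential slope of ln(nitrite) versus time and the final nitrite. If either keeps shrinking compared with the control, that temperature gets reported only as temporary activity. Borderline cases get another round.

There is little evidence on how common this is. If my rates stay level from round to round, I can keep the original peak.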